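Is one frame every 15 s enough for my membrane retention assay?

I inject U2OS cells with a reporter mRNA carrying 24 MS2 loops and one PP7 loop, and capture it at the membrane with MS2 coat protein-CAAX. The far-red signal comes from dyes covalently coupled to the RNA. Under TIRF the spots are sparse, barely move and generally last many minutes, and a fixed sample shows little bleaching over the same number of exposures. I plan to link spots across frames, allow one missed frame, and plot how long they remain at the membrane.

Yes, that is a reasonable plan. Slow imaging misleads when the signal comes from a coat protein visiting a single PP7 loop, because it leaves within seconds and a replacement can pass for the same molecule. Your dye is covalently attached to the RNA, so it cannot exchange in that way, and the PP7 loop plays no part in your readout. With sparse spots lasting minutes and little bleaching, 15 s sampling is adequate. Link the tracks as proposed and plot a survival curve, treating spots still present at the end as censored.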